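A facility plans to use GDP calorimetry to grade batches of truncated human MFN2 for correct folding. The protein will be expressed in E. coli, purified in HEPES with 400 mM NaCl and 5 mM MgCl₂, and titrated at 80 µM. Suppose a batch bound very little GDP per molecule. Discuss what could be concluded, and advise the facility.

Model answer: The test offers a ligand that the producing cells also contain. Where the surroundings have already provided an input, adding it measures only spare capacity. Similarly, the channel TRPM2 looks permanently inactivated after an ordinary calcium-free wash, probably because it still holds trace calcium, although stronger calcium removal partly revives it.

Here, sites filled by the bacterium would be scored as broken. The folded fraction would be underestimated, and good protein discarded.

Misfolding therefore cannot be inferred, since MFN2 from these buffers carries host nucleotide and is predominantly dimeric. The facility should omit magnesium, use 1 M NaCl during lysis and Ni-NTA, and dialyze against 800 mM NaCl. Only the final gel filtration should contain 150 mM KCl and 5 mM MgCl₂. Occupancy should then be assessed by HPLC after denaturation, because even stripped MFN2 can give stoichiometries between 0.5 and 1.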